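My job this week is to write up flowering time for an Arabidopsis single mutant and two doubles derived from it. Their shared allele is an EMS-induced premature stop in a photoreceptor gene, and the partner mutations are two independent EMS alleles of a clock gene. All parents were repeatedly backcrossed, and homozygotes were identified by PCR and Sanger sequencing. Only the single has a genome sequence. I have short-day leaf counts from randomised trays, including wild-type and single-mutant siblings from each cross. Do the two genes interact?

One sequenced line and two unsequenced relatives would bother me if the common allele were a T-DNA insertion. Integration can come with large neighbouring rearrangements, and a stock that looks homozygous by PCR can hand different structures to different descendants. Each line then needs its own assembly and depth profile.

This common allele is a base substitution from EMS. Nothing was integrated, so there is no insertion locus with alternative structures to sort out, and Sanger sequencing has read the actual change in every line. I have no reason to order long reads. The ordinary EMS concern is background point mutations, which the backcrosses and sibling controls address in the standard way, though tightly linked ones can persist.

I'll go ahead and model leaf number using photoreceptor genotype, clock genotype and their interaction, with tray as a block. I'll choose the scale beforehand, since additivity depends on it, and compare each double with siblings from its own cross. Then I'll report the interaction estimates with confidence intervals and say whether the two clock alleles agree.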